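A labelled antibody fragment bearing a cell-penetrating peptide can stick to cells that lack its receptor. Unlabelled fragment removes some of that signal, possibly by competing for nonspecific contacts, so counting everything displaced as receptor binding can inflate the answer.

Similarly, mirin inhibits an enzyme that degrades reversed DNA replication forks, and forks recovered with it are counted as saved from degradation. But it also affects a competing pathway, possibly causing more forks to reverse. Each reagent changes two things that feed one measurement.

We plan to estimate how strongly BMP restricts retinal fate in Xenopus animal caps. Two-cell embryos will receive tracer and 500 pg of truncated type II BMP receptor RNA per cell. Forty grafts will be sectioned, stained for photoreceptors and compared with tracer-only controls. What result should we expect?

Again, one reagent defines the contribution, so any second action enters the total. Like the competitor and mirin, the receptor has another reach: probably through shared ligands and partners, it can suppress Activin/Nodal–Smad2 while leaving considerable BMP activity. Because dual blockade promotes retina, expect possibly more retina than BMP inhibition alone would give.

The evidence is mixed, so test your preparation. Halve the dose stepwise to about 30 pg, measuring phospho-Smad1/5/8 and phospho-Smad2 at stage 15. Use only doses that leave phospho-Smad2 at control levels, even if BMP blockade is partial, and change reagents if none qualifies. Before making retina outside frog caps, compare with and without Activin/Nodal inhibition, as prolonged dual blockade can lower eye-field expression in adherent human embryonic stem cells.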